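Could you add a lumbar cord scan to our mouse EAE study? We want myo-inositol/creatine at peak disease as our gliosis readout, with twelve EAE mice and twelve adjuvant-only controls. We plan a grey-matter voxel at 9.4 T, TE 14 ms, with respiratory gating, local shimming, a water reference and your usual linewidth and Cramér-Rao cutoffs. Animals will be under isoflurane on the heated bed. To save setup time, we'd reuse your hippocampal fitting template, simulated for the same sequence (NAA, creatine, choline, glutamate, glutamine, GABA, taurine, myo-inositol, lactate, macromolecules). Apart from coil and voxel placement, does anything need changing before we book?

The mouse goes onto the heated bed, settles under isoflurane and breathes, moving the cord a little with each breath. Gating addresses that motion, and local shimming addresses the field distortion from the vertebrae. An animal at peak disease may be dehydrated and breathe less steadily, but the linewidth cutoff should catch badly degraded spectra. Its creatine could also change, although the water reference lets me examine the denominator separately, allowing for oedema. None of that calls for a new procedure.

Then the pulse arrives, and I think about which protons in that voxel answer it. Myo-inositol gives its strongest signal around 3.5 to 3.6 ppm. But this is lumbar grey matter, rich in inhibitory interneurons that use glycine, and glycine gives a singlet at about 3.55 ppm. It is considerably more concentrated here than in hippocampus, where leaving it out of the template does less harm. At 14 ms both signals are still strong, and the broader lines of the cord will blend them even at 9.4 T.

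Next the spectrum reaches the fitting software, which finds no glycine in its list and will probably assign much of that signal to myo-inositol. Having the right sequence simulation cannot compensate for a missing molecule. The Cramér-Rao cutoff will not protect me either, because it measures precision assuming the model is correct, and an inflated peak can even look better determined.

Would the controls cancel the error? They would largely do so if glycine stayed constant, but I cannot assume that in an inflamed cord with stressed neurons. A fall could mask gliosis, and a rise could imitate it. Fortunately, myo-inositol has other resonances, including one near 4.06 ppm, that help a complete model distinguish the two.

I would keep the acquisition and book, but add glycine, simulated for this sequence, to the template. On the first control scans, I would inspect the fitted correlation between glycine and myo-inositol. If they separate adequately, report myo-inositol/creatine as planned. If they trade off strongly, report their sum over creatine and describe it as a less specific gliosis marker.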